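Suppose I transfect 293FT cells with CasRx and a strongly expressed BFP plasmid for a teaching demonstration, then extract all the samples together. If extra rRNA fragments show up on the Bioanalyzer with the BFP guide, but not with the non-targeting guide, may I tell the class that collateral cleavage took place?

Put the two traces side by side and confirm that the fragments appear only with the BFP guide. That supports your conclusion.

Traces mislead when intact rRNA is taken to clear an enzyme, or when they are used to rank DjCas13d against hfCas13d, because DjCas13d can disturb hundreds of genes without fragmenting rRNA. You are reading a positive result from CasRx, whose fragments do go along with transcriptome disruption. No further assay is needed, so present guide-dependent fragments to your class as collateral cleavage.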